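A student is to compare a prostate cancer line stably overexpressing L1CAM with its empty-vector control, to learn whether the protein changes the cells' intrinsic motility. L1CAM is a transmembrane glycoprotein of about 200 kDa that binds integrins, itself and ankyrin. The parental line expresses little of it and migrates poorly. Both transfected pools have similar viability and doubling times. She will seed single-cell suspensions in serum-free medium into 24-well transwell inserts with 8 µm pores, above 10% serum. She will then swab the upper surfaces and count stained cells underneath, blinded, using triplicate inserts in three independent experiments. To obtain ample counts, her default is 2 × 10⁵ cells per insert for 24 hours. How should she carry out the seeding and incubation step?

A transwell count reflects intrinsic motility when each cell can reach a pore and cross it largely independently of its neighbours. Dense seeding is tolerable when any interference between cells is similar in the groups compared.

Similar viability and doubling times make unequal cell numbers an unlikely explanation for a difference over 24 hours. The serum gradient will decay, but from the same starting point for both pools, and blinding and independent repeats address counting bias and variation. Any effect of L1CAM on integrin-dependent traction is part of the motility being tested.

L1CAM also binds itself, however, so the pools may differ in how strongly their cells stick together. Whether that matters depends on crowding. A 24-well insert has about 0.33 cm² of membrane, so 2 × 10⁵ cells have roughly 165 µm² each. A rounded cell 15 µm across covers about 175 µm². The default therefore produces a packed layer even before spreading, and a single-cell suspension will not stay single once it settles.

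Over 24 hours, the overexpressing cells could then form clusters that hold them back from 8 µm pores, while the controls remain freer. Contact could also stimulate L1CAM signalling. Either effect would be mistaken for a change in intrinsic motility, and clustering could hide or even reverse a real increase. Replication would simply reproduce that bias.

At 2 × 10⁴ cells, coverage falls to about 10%, so most cells should land apart. The cost is a lower count from a poorly migrating line. That argues against shortening the incubation and in favour of counting the whole membrane, where even 1% migration would yield 200 cells.

She should therefore seed about 2 × 10⁴ well-dispersed cells evenly into each insert for both pools, incubate for 24 hours, and count the entire underside. As a precaution, she should inspect the upper surfaces after settling and before swabbing in the first run, lowering the density for both pools if either forms substantial clusters.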